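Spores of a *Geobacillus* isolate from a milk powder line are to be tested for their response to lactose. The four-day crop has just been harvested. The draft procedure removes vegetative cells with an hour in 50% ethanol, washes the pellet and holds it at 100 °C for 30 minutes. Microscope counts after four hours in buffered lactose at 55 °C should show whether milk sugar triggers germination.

Dark and grey spores appear when responsive spores meet a trigger. Ignoring background, the germinated fraction is thus p = a × s, where a is the fraction left responsive by preparation and s is the share of those that lactose triggers. Ethanol alone raises a, as does heat alone. Ethanol followed by heat collapses it, giving p of about 5% or less even when s is high.

To learn about s, activate once: use ethanol and four water washes, or water washes, heat and ice. Evidence covers few strains, so check each route against both treatments and neither.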